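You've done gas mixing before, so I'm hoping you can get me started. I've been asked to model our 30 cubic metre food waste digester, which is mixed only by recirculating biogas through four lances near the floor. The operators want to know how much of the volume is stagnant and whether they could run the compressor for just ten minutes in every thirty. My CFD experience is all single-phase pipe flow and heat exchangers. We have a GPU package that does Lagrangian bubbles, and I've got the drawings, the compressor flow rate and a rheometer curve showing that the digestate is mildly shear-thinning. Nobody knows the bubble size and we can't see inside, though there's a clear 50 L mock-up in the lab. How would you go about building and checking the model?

I'd use your GPU package, validate it on the mock-up, and then scale up. Set up a transient large-eddy simulation with two-way coupling, so the bubbles drive the liquid, and a free-slip top where gas escapes. Fit a bounded power law to rheology at digester temperature, and correct the gas flow to lance pressure and temperature.

Start with 3 to 4 cm cells and bracket bubble size at 5, 10 and 20 mm. Open lances can make larger bubbles still, and if these exceed your cells, consider volume-of-fluid near the outlets. Track bubbles individually if possible. If you group them into parcels, check that each pushes on the liquid with the force of all its bubbles, or you may overestimate the stagnant volume. M-Star, for example, has defaulted to scaling force by the square root of the bubble count, so there you would set the third-law coupling exponent to 1, or as close as runs stably. Then shrink parcels until velocities stop changing. Check a second grid too.

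Fill the mock-up with clear xanthan or CMC solution of similar rheology, film the bubbles, and compare dye mixing times with a simulation of that vessel.

At full scale, compare continuous gas with at least three on/off cycles. Report the volume below about 0.02 m/s, its sensitivity to that threshold, and where tracer fails to reach. Ten minutes in thirty is promising if tracer blends within one or two bursts at every bubble size.

This model won't capture grit buildup or crusting, so finish with a plant trial, watching gas yield, volatile fatty acids and solids at several depths. A lithium tracer washout test will check the active volume.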